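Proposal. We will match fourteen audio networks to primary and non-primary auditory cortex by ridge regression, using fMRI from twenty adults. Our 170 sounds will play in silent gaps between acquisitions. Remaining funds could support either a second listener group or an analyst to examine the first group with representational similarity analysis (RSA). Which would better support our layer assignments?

Review. Scanner noise masking the sounds would worry most readers, but your silent gaps deal with that. More important, a second group would reuse your scoring rule, and replication cannot expose uncertainty in something it leaves unchanged. Membrane fusion assays illustrate this: replicates agree, yet reversing which vesicles carry which dyes can greatly alter the signal.

Your equivalent is regression, which can overlook network features that RSA penalises. New listeners would probably confirm your layers and leave you overconfident.

Fund the analyst. Best layers can be nearly identical across listeners yet differ substantially between these metrics. Assign layers with both, and compare their agreement with each one's reliability across two halves of ten listeners. Test the regional depth difference separately under each. Name only layers that both select, and be prepared to claim just that non-primary cortex lies deeper.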